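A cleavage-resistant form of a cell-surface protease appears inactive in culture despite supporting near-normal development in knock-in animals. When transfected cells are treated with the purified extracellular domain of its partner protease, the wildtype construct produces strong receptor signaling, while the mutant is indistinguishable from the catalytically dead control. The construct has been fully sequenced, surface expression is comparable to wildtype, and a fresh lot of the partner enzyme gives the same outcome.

The likeliest explanation is that the mutant needs its partner anchored in the membrane, particularly if this is matriptase with prostasin. For other pairs it is less certain. A soluble ectodomain can switch on the wildtype by triggering its cleavage, but that route is closed to the mutant. Its signaling depends on the weak intrinsic activity of the zymogen, which may require an active partner concentrated and oriented beside it. The animals supply that arrangement, whereas this assay may mainly measure the ability to be cleaved.

To test this, cotransfect the full-length, catalytically active partner and compare it with the ectodomain on the same plate. Run wildtype, cleavage-resistant, catalytically dead and empty vector under both conditions and with no partner, keeping total DNA and any inhibitor plasmid (HAI-1 for matriptase) constant. Start with equal amounts of the two protease plasmids, then titrate the partner down if it signals alone. Mutant signaling above the dead control only with the anchored partner would support the idea. A secreted version separates anchoring from coexpression, and a catalytically dead anchored version tests whether the partner's own activity is needed, as prostasin's is.

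If that fails, the next possibility is that the activity is too weak or slow for the assay, since a small fraction of normal activity can be enough for development. Titrate down the wildtype to find your detection limit, extend the readout to overnight with an accumulating reporter, and reduce any cotransfected inhibitor. A receptor with an N-terminal alkaline phosphatase or luciferase tag lets you measure cumulative cleavage directly in the medium.

The remaining possibility is that development relies on a different substrate, or on a cofactor your cells lack. Primary cells from the knock-in animals are then the best fallback, compared with wildtype and protease-deficient cells. Run a reducing western on knock-in tissue as well, to confirm that the mutant stays single-chain in vivo.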